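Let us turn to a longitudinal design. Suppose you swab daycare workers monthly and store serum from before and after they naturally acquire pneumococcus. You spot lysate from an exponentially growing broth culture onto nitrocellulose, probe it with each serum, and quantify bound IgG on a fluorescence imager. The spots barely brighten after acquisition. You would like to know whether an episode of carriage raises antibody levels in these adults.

Before you answer no, think about what is on the membrane. Carried pneumococci grow in clumps and biofilms, and they make a different mix of proteins from cells in broth. No imager can detect antibodies whose targets are missing from the spot.

So give each serum two spots. Choose a strain that crystal violet staining shows to be a strong biofilm former, because a weak one gains you little. Grow it undisturbed on polystyrene for 24 hours, wash twice, and collect what sticks. Harvest the same strain from broth at an optical density of 0.3–0.5. Lyse the two identically and spot equal protein, with matched detergent.

Now probe with the earlier and later sera at an unsaturated dilution, alongside negative controls. Subtract background and calculate each person's change on each lysate. Also divide biofilm signal by broth signal, unless the latter is barely detectable. A rise confined to the biofilm spot suggests that broth was concealing the response.

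Human evidence here is thin, so let those paired spots tell you how much it matters.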